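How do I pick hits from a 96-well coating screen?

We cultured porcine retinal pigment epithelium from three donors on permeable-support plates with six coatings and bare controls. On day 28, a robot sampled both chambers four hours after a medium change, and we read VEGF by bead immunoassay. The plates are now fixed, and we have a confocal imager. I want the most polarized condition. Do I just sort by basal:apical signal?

That sort could promote bare controls and bury good coatings. Whatever instrument reads it, four-hour VEGF from coated supports can lack basal bias despite normal cell polarity.

Immunostain the plates for BEST1 and acquire confocal side views. Verify that both surfaces resolve through the pigment, and cut frozen sections if they do not. Score each well as basolateral fluorescence per signal area divided by apical fluorescence per signal area, with values exceeding one showing correct orientation. Pick hits by donor-averaged score, keeping ties within donor variation. Use the bead data only as corroboration.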